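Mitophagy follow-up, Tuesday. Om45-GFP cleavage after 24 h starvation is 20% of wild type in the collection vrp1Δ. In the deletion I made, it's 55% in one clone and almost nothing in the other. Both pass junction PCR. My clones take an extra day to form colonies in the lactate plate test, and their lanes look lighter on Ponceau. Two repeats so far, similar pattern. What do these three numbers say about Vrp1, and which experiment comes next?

They don't establish a mitophagy role yet. Losing Vrp1 badly impairs actin patches, so your light lanes may mean death during starvation, and the collection strain and 55% clone may carry suppressors. Poor respiratory growth could also lower cleavage. Check health next.

1. Spot all three mutants and their parents at 25 and 37°C. vrp1Δ should be temperature sensitive, so growth at 37°C suggests suppression.
2. Match growth phase in lactate, and check viability and Om45-GFP at 0, 6 and 24 hours of starvation. Load equal protein and score free over total GFP. Poor survival or induction would point to sickness.
3. PCR inside VRP1, since junctions can miss a retained copy, and check for petites.

If the cells die, deplete Vrp1 with an auxin-inducible degron just before starvation and score early, while they're alive.

If they survive, compare CEN VRP1 with empty vector. If a clone isn't rescued, suspect a second mutation and backcross it. If the defect appears in viable cells and is rescued, GFP-Atg8 will test selectivity.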